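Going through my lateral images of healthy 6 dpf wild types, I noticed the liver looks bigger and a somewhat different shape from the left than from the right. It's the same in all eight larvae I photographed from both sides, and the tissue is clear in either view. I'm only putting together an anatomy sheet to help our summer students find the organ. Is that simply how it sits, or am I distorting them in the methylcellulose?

That's simply how it sits. The larval liver is asymmetric, with a larger left lobe and a smaller right lobe that develops as the tissue extends across the midline beneath the gut. Seeing the same difference in all eight larvae is what you'd expect, whereas mounting distortion would tend to vary from fish to fish.

For the sheet, use the left lateral view as the main picture, with the head pointing left. Tell students to look just behind the heart, around and below the base of the pectoral fin, where the liver overlaps the front of the intestinal bulb. Label the swim bladder too, since it's the easiest landmark to find, and the liver lies below and in front of it. An unmarked photograph beside an outlined copy lets them test themselves, and a smaller right view will stop them mistaking the normal difference for a phenotype.

It also helps to point out any remaining yolk, which beginners often confuse with liver. Have them roll each larva until the two eyes overlap, because even a slight tilt changes the outline.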